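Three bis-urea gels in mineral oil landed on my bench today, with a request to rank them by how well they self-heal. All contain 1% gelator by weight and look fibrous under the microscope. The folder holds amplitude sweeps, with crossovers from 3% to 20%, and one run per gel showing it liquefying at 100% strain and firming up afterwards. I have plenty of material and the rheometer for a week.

A fibrillar gel can flow while much of its network probably remains intact. Seeing G″ above G′ therefore doesn't tell me these were destroyed, and one that rebounds from 100% might barely recover from 700%. I can't rank them by crossover either.

I'll work at 1 Hz with a 0.05% probe, provided that is linear for all three. After a stable baseline, G′₀, I'll alternate 3 minutes of breaking with 30 minutes of probing, climbing from 100% to 700% in hundreds. Each score is 100 × recovered G′ / G′₀, because dividing by the previous cycle would conceal mounting losses.

That climb confounds strain with history, so I also need fresh loadings at 100%, 700% and wherever recovery halves. Each gets three cycles of 10 minutes of breaking and 50 of recovery, extended for all if G′ keeps rising.

The evidence behind 700% is slim, so I'll check any collapse by inspecting the edge and changing the gap. I'll hand back two rankings, mild and severe, with strains and timings attached.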